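Dear student,

Seeing Theileria-infected white cells multiply happily under a drug, you might conclude that the parasite driving their growth was untouched. Yet some compounds sharply reduce the parasites without slowing the cells for days, possibly because the survivors are enough. Demanding a familiar accompanying response hides real activity. Now consider your proposal.

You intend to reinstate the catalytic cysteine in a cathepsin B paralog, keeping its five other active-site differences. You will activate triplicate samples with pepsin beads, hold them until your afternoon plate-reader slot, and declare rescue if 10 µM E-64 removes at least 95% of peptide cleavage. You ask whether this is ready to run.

Your verdict, too, rests on a response that usually accompanies activity but need not, so exceptions will be rejected. Cleavage is your parasite loss, and E-64 sensitivity your host arrest. With five differences remaining, you could pronounce a functioning enzyme dead.

A restored paralog can work despite resisting E-64 and failing probe labeling. We have just one example, and no proven explanation. It also degrades itself fast, an additional hazard that makes your wait risky.

Please activate beside the reader, at room temperature, concentrating your samples in the first five minutes. Stop with 10 µM pepstatin A, spin, and read immediately. Include pepsin alone and the matched inactive parent, checking by gel that it survives processing. If only the mutant cleaves, reproducibly and in step with processing and concentration, count it as rescued. Drop the 95% rule.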